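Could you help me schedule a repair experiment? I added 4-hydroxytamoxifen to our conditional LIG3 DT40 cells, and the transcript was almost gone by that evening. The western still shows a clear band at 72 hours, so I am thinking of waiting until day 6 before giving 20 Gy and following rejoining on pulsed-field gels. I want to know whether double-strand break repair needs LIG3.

Day 6 is too late, because apoptosis starts around day 4. Ligation activity typically collapses by days 2 to 3 despite a persistent band, so schedule by activity.

1. Harvest induced and uninduced cells daily through day 5, plus day 3.5, and score apoptosis.
2. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. Incubate 0.5 to 2 µg extract with 50 ng cohesive-ended linear plasmid for one hour at 25°C in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. This mainly reports LIG3.
4. Deproteinize, run an agarose gel, and compare products/(products + linear substrate) with diluted control extract.
5. Confirm that 5 µg stays inactive and about 5 ng purified LIG3 restores joining.

Irradiate once activity bottoms out and before apoptosis rises, usually on days 3 and 3.5, even with a visible band. Results differ between labs, so verify that window yourself. Cellular repair may still be normal through LIG4 and LIG1.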